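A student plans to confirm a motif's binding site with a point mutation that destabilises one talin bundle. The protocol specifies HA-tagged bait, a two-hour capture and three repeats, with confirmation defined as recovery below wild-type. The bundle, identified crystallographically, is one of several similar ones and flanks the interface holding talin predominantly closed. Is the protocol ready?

Notice that the criterion allows the mutation just one consequence. Disabling a component that restrains others also reveals what they do when released. Thus, mutating a site in regulatory DNA can switch a gene off by unleashing a repressor, giving a false picture of the site's own job.

The restraining component here may be the bundle, and the released ones its neighbours. Unfolding it could add more binding than it takes away, causing a correct site to fail the test. Changing only one residue offers no assurance.

The criterion needs revising. A destabilised binding domain can raise recovery above wild-type, perhaps by relieving autoinhibition, so wild-type must be treated as potentially low and masked. The student should compare normal and mutated bundles as isolated fragments, where a true site should lose binding. Other candidate bundles should be tested separately. In the full-length comparison, normalise to captured bait, include a tag-only lane, and check that a motif-mutant partner loses any gained binding.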